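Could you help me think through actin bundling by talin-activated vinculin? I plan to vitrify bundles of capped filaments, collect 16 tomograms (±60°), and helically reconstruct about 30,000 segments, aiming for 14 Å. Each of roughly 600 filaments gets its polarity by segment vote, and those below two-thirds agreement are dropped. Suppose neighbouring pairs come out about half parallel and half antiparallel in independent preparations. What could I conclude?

My first thought is that half and half is also what random polarity calls would give, so I need to know how bad the calls could be. If every pair were truly parallel and each filament were independently miscalled 10% of the time, I would still see 82% parallel pairs. Even 30% error would leave 58%. Manufacturing an even split takes something close to guessing.

That seems unlikely here. At around 14 Å, actin's subunit shape and polarity are resolvable, and there are about 50 segments voting per filament. With independent coin-flip votes, only roughly 2% of filaments would reach two-thirds agreement. Overlapping segments make the filter weaker than that, but a clearly polar map, with most filaments passing comfortably, would be hard to get from noise.

Next I wonder about the missing wedge. Filaments lying across the tilt axis are sampled less well than those along it, so their calls could be poorer. But ±60° retains about two-thirds of Fourier space, and helical symmetry presents subunits at many rotations. Poorly oriented filaments should mostly give split votes and be dropped. Neighbours also share nearly the same orientation, so that loss should remove parallel and antiparallel pairs alike. I would expect fewer usable pairs without much change in the ratio, which comparing bundles at different angles to the tilt axis would confirm.

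Finally, pooling could hide a mixture of uniformly parallel bundles and strongly antiparallel ones. I see no particular reason to expect that, and the same polarity maps will show whether both pairings occur within individual bundles.

I would conclude that talin-activated vinculin bundles actin in both orientations, with no strong polarity preference under these conditions. A few hundred pairs give an uncertainty of roughly five or six percentage points, so a slight bias remains possible. The result would not establish that the two crosslinks have identical structures, or that bundles in cells have mixed polarity, since polarised growth and myosin can impose order there.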